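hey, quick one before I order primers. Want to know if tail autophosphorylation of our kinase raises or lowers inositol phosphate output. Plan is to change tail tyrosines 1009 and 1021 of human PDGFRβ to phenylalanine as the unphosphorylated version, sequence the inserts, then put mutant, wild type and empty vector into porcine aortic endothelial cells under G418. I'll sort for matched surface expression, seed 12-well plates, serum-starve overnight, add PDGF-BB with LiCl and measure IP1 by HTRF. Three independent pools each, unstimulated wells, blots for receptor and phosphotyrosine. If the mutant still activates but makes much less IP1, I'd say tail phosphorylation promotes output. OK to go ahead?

IP1 accumulating under lithium reflects phospholipase C activity, so the question is whether the mutant could lower it for some reason other than missing tail phosphates. Poor folding or delivery to the membrane could do so, but sorting for matched surface expression and blotting for receptor address that. Independent pools also limit the influence of unusual integration sites.

A damaged kinase would give the same result. However, these tyrosines lie outside the catalytic domain, and the interpretation already requires that the mutant still activates. Its total phosphotyrosine may fall somewhat simply because two sites are gone, so clear ligand-induced phosphorylation is the relevant evidence.

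Phenylalanine also removes a hydroxyl group, making it an imperfect copy of unphosphorylated tyrosine. That would matter most if the hydroxyl held the tail in a regulatory conformation. Here, phosphorylated 1021 is the main docking site for PLCγ, with a contribution from 1009, and SH2 binding depends strongly on the phosphate. Neither phenylalanine nor unmodified tyrosine should recruit the enzyme well, so the substitution models the relevant state. Losing SHP2 docking at 1009 could alter other signalling, but that is itself a consequence of losing tail phosphorylation and fits within the claim.

Background signalling could hide a difference, but porcine aortic endothelial cells essentially lack endogenous PDGF receptors, and the empty vector will check this. Starvation and unstimulated wells establish basal turnover. Competitive HTRF signal falls as IP1 rises, which the usual standard curve handles. If these phosphates were irrelevant, an equally expressed, active mutant should produce roughly wild-type IP1, so the experiment can distinguish the alternatives.

Go ahead and order the primers as planned. I am fairly confident that the remaining risk of misinterpretation is small, and much less IP1 from an active mutant would support phosphorylation at these sites promoting output.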